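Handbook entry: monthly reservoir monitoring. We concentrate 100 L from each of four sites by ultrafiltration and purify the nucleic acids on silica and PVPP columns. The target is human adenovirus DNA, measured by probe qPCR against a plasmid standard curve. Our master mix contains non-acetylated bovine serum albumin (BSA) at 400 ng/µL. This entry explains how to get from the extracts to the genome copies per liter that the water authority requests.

1. Run the established BSA mix unchanged, for both samples and standards, so that their threshold cycles (Ct) are comparable. BSA alone can fall short when RNA viruses in such concentrates are measured by one-step RT-qPCR. Those assays call for T4 gene 32 protein at 25 ng/µL as well, probably because it helps reverse transcription withstand leftover humic substances. Its benefit varies between labs and needs confirming with spiked extracts. Adenovirus has a DNA genome, so there is no reverse transcription to rescue here, and the usual mix is appropriate.

2. Include no-template controls and an extraction blank, because contamination would look like a low positive.

3. Spike adenovirus standard into each extract and into clean water, as for any environmental qPCR. Compare the Ct values, allowing for native target.

4. If an extract lags by more than about two cycles, dilute or repurify it and retest, since its result would otherwise read low.

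5. Read copies from the curve, correct for any dilution, and divide by the liters of reservoir water represented in the reaction.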